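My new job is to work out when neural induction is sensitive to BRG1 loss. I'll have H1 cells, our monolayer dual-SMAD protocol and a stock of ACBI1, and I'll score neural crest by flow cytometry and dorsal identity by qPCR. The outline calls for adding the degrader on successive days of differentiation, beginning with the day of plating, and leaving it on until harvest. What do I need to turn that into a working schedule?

Run as outlined, this would have me reporting that BRG1 loss never affects crest or dorsal identity. Every arm begins too late. Those changes appear when ACBI1 goes on a day ahead of induction, whereas starts on days 0 to 3 leave them at vehicle levels, however fast the protein disappears.

So I'll build everything around a day −1 arm. Those cells get 0.5 µM ACBI1 in TeSR-E8, alongside a vehicle control. After 24 hours I'll plate single cells on Matrigel at 200,000 per cm² in STEMdiff Neural Induction Medium containing SMADi, 10 µM Y-27632 and compound. Daily feeds with medium, SMADi and compound run to day 9.

For flow, I need NGFR, SOX2 and PAX6 in one panel, so that I can gate NGFR-positive cells lacking the other two. About a tenth of the culture should fall there by day 6. I'll take day 9 RNA for PAX3 and MSX1.

The window has two edges, and I must move only one at a time. The start series will cover days −1, 0, 1, 2 and 3, all dosed to the end. The washout series will all begin on day −1 and stop on day 0, 1 or 2. BRG1 comes back within a day of washout. I expect full dorsal induction to need drug until day 1, and full crest until day 2.

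Since SMARCA2 and PBRM1 are degraded too, I'll confirm with inducible SMARCA4 shRNA, keeping 1 µg/ml doxycycline on from day −3. That should resemble the degrader phenotype without matching it exactly.

The extra day might prime the cells, even if OCT4 and NANOG look normal, so I won't write that BRG1 acts only after the cue. I'll describe the window as spanning the onset of induction, and book the first dose for the day before plating.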